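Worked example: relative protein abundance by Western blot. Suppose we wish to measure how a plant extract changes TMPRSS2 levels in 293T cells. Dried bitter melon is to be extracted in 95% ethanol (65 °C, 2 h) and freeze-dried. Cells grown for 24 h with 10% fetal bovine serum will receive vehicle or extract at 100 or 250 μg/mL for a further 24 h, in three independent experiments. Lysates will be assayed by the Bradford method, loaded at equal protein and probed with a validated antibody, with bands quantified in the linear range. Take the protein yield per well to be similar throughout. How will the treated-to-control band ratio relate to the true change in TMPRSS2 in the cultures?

The obvious reading is that the band ratio tracks the true change. With a validated antibody and signals in the linear range, background-subtracted intensity is proportional to the amount of TMPRSS2 in the lane. Each lane holds the same mass of protein, so dividing the treated band by the vehicle band gives the fold change in TMPRSS2 per unit of total protein.

To get from there to the amount in a whole culture, we multiply by the relative protein yield:

TMPRSS2 per well (treated/control) = band ratio × protein yield per well (treated/control).

What could undo the reading is toxicity. A crude extract at 100 or 250 μg/mL might kill cells or halt their growth, and equal loading would conceal the loss because we would simply load a larger share of the depleted lysate. For example, a band ratio of 0.6 from wells yielding half as much protein would mean that only 0.3 of the control amount of TMPRSS2 was present.

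That requires a substantial difference in yield, and here the yields are similar. Since 293T cells double roughly once a day and detach readily when dying, extensive death, growth arrest or a general shutdown of protein synthesis over 24 h would have lowered the protein recovered. Milder stress could be part of how the extract acts, but any resulting fall in TMPRSS2 would still be a real fall, correctly measured. The yield factor is therefore close to 1.

We calculate the ratio at each dose against the vehicle from the same experiment, then report the mean and spread across the three experiments. The obvious reading holds: the band ratio estimates the true fold change within ordinary blotting error, so a ratio of 0.6 means about 40% less TMPRSS2 in the treated cultures.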